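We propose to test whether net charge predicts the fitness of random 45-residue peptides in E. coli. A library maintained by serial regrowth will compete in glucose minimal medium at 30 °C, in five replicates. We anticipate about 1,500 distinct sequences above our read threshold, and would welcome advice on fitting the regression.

Review: The observations come from a repeatedly regrown stock, so some may share an ancestor. Related observations tend to agree in both predictor and outcome, and a regression mistakes that agreement for accumulating evidence.

In this library, one clone could yield hundreds of near-identical mutants that clear the threshold in all five replicates. If that clone happened to be both positively charged and harmful, its family could create a convincing negative slope by itself.

The applicants should make families their independent units. They should calculate pairwise Hamming distances, flanks included, apply single-linkage clustering, and choose a cutoff within a range where membership doesn't change. The regression should include family as a random effect. For an interpretable R², they should collapse each family to its mean, weighting members by 1/SE² and giving the family their summed weight. Any charge effect should then be confirmed using only each family's most precisely measured member.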